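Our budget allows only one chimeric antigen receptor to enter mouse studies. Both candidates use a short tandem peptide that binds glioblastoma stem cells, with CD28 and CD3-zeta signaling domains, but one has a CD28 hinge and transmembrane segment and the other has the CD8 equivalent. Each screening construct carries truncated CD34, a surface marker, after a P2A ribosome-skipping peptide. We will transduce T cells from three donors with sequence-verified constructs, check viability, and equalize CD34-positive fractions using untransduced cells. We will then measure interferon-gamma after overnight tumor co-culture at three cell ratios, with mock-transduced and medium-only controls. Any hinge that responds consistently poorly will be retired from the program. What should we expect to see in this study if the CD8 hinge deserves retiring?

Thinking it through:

A poor CD8 hinge should give less interferon-gamma than the CD28 version across donors and ratios, so the question is what else could produce that pattern. Sequence verification and viability checks cover cloning errors and unhealthy cells, and comparing constructs within each donor handles donor variation. The CD28 version might look stronger because it signals without antigen, but your medium-only wells would expose that.

Matching on CD34 is less secure. It treats a marker-positive cell as a receptor-positive cell, which is reasonable for receptors already known to reach the surface. P2A links the two proteins only during translation. Afterward, each folds, travels and turns over separately, so CD34 can stain brightly while the receptor is retained inside the cell, degraded or clipped. The hinge and transmembrane segment influence exactly those steps, and they are the parts you are changing. The CD8 hinge usually displays antibody fragments well, but that does not guarantee it will display a short tandem peptide.

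Your cultures could therefore have identical CD34-positive fractions and very different amounts of surface receptor. Because that defect would belong to the construct, it would repeat in every donor and at every ratio, looking just like a hinge that signals badly. It might justify favoring the other construct today, but a display problem could be fixable with a different leader or junction, without abandoning the hinge.

If the CD8 hinge deserves retiring, you should see consistently weak tumor-induced interferon-gamma despite surface receptor levels comparable to the CD28 version. I cannot predict whether display will differ, but I am confident that CD34 alone cannot tell you. Stain intact cells from both groups for the receptor itself, using a reagent against the shared peptide or an identical extracellular tag, and compare frequency and intensity within the CD34-positive gate. If the CD8 receptor is present and still responds poorly, retire it. If it is scarce or absent, you have an expression failure, and the hinge's signaling remains untested.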